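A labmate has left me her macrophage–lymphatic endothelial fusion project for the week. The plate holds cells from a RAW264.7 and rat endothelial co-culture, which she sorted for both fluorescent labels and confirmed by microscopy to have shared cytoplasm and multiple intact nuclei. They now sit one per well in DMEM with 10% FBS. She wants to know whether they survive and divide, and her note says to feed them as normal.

Is there any reason to depart from her note? Serum would worry me if I still needed macrophages and endothelial cells to fuse. They seldom do so in rich medium, which is why generating hybrids calls for one night of attachment followed by about five days in DMEM with 1% BSA and no serum.

But these cells have already fused, and each is alone in its well. My readout needs no new fusion events. Taking away serum would just make it harder to tell a hybrid that cannot divide from one that is starving.

So they stay in 10% FBS. Today I'll photograph each well and record which ones contain exactly one living cell. I'll change part of the medium gently every two or three days and image daily, noting cell number, nuclear number and retention of both labels. At the end of the week, I'll report the fraction of starting wells that still contain live cells and the fraction in which the cell number increased. Singly sorted parental cells in the same medium would make a useful reference for sorting damage.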